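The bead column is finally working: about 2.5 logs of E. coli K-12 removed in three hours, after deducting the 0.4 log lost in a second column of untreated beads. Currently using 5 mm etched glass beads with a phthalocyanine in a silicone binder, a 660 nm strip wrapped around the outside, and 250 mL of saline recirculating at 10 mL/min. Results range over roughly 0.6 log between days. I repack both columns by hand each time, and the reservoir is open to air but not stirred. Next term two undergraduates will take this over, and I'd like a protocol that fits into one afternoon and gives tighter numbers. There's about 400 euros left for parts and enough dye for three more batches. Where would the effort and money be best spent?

Spend it on stirring and flow control first. Three hours at 10 mL/min is about seven reservoir turnovers, which allows only about 3.1 logs in a mixed reservoir even if every cell entering the column dies. Your total is 2.9, so flow may be limiting, and a 10% drift could shift results by 0.3 log.

- Put about 120 euros into two stirrers, and keep each return away from its intake.
- Allow 130 euros for fresh tubing and a faster pump if needed. Try 30 mL/min with 150 mL, measuring the flow before every run.
- Use 70 euros for a regulated LED supply, fan and thermometer, keeping the rest for spares.
- Pack weighed beads once between mesh retainers and pump upwards to clear air. Flush with sterile water afterwards, store drained and dark, and check for carryover before each run.

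Give the students a washed 16 to 18 hour culture diluted to a million CFU/mL. Allow 45 minutes for setup, 20 for dark circulation, 90 for illumination with samples every 15, and an hour for plating and cleanup. Compare slopes across three days. If faster flow doesn't help, add more light.

Pool two dye batches into one bead lot and reserve the third. Use some for a dark coated control, since untreated glass may retain cells differently.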